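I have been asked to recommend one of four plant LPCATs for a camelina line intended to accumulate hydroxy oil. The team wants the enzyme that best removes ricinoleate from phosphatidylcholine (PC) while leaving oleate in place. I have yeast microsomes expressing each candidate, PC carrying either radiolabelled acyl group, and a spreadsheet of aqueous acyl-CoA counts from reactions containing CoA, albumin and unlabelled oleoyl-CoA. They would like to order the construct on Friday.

My recommendation depends on how much ricinoleate leaves PC, but the spreadsheet only shows how much survives as acyl-CoA. Yeast thioesterases cleave ricinoleoyl-CoA about five times faster than oleoyl-CoA. Albumin shields oleoyl-CoA but hardly shields ricinoleoyl-CoA, and the unlabelled pool will not rescue it. Nearly all the transferred ricinoleate should therefore be free acid in the chloroform layer. Ranking these counts could make me reject our best enzyme.

If nobody saved that layer, I need fresh reactions.

1. I will check how well each acyl-CoA survives with empty-vector microsomes at our albumin concentration.
2. I will deliver 9 nmol of an equimolar mixture of the labelled PCs to freeze-dried microsomes, about 40 µg protein, from yeast lacking its own LPCAT. Each gets 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, for an hour at 30 °C.
3. Alongside, I will run empty-vector reactions and reactions with the CoA scavenger DTNB in excess over free thiols.
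4. I will extract with acetic acid and chloroform/methanol, saving both layers and the denatured albumin, which holds most of the acyl-CoA.
5. I will separate the chloroform layer by thin-layer chromatography and count each free acid.
6. I will wash the aqueous layer and protein three times with chloroform, then saponify, acidify, extract, separate and count.
7. For each acyl group, I will calculate transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity.

Could a phospholipase explain the free acid? If release needs CoA, DTNB should leave only traces of either product. Just leaving CoA out would be ambiguous, since thioesterases regenerate it from the oleoyl-CoA.

I will rank candidates by their ratio of total ricinoleate to total oleate transferred, noting that this describes their behaviour in microsomes and still needs confirming in seeds.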